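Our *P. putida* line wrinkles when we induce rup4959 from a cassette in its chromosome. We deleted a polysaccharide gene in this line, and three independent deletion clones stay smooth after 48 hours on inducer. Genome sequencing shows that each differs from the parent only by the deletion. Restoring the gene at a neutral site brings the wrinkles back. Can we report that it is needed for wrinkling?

Start from the two things that produce a wrinkled colony: a cyclase supplies c-di-GMP, and the cell responds by making matrix. A smooth mutant is informative about the response provided it has the same cyclase source as its parent.

That condition can fail when each strain separately receives rup4959 on a pBBR1 plasmid. According to one laboratory, electroporation rearranged such plasmids while conjugation did not. In that design, triparental mating and plasmid checks guard against mistaking a damaged construct for a mutant phenotype.

Here every clone inherited the same chromosomal cassette, and sequencing shows it unchanged. There is no cyclase plasmid to damage, cure or reintroduce, so ordinary genetic reasoning applies. Parent and mutant differ by one deletion, independent clones agree, and returning the gene restores the phenotype, which argues against an effect on neighboring genes.

Report that the gene is required for wrinkling under these induction conditions. Show the parent, deletion clones and complemented strain side by side at the same age, with and without inducer.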